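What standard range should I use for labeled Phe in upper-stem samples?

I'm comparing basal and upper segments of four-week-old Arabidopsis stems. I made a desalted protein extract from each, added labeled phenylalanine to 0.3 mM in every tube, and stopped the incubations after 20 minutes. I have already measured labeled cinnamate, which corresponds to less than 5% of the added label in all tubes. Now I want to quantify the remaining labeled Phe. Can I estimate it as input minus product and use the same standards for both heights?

Hastily lowering the upper-stem standards twentyfold would leave your samples far above the center of the curve. Your subtraction is fine.

That adjustment belongs to experiments in which a stem drinks label through its cut end. There, the lignifying base apparently intercepts phenylalanine before it travels far, and uptake minus assumed consumption badly overstates the free pool higher up. You pipetted substrate into separate extracts. Every tube started at the same known concentration, and basal enzymes had no access to the upper sample's supply. You also measured conversion under the actual assay conditions.

With less than 5% converted, expect about 0.285–0.300 mM Phe before any dilution from stopping the reaction. After a hundredfold total dilution, that is about 3 µM, so shared standards from 0.5 to 10 µM would work. Include a zero-time sample and a boiled-extract control to check recovery.

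To compare enzyme activity, use cinnamate formed per minute per milligram of protein, after confirming linearity with time. Such a small loss of substrate is hard to measure precisely.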